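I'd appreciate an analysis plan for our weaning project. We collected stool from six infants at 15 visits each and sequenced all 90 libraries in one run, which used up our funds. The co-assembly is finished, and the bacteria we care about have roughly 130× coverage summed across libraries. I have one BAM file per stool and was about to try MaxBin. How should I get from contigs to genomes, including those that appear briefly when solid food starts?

Bin on raw read counts with a multinomial mixture, the model behind MetaGen. Each stool contributes only about 1.4× per genome, so a short contig gets a handful of reads, or none. Coverage-based tools such as MaxBin and CONCOCT can mistake that noise for real abundance differences. A count model expects the zeros and gains information from each added stool.

First, build a table of x_ij, the number of reads on contig i in stool j, for contigs above roughly 1 kb. Keep all 90 columns, since merging the BAM files would erase the contrasts.

Second, model each row as multinomial, conditional on its sum. Give genome k a mixing weight π_k and shares a_kj that total one across stools. Biases common to all stools cancel.

Third, take the top 20% of contigs by read count, cluster them hierarchically on cosine distance, and cut the tree into K starting groups.

Fourth, alternate two calculations until the likelihood L settles. Working in logs, find q_ik ∝ π_k ∏_j a_kj^x_ij and normalize over genomes. Then set π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij, normalizing over genomes and stools respectively. Each contig goes to the genome with its largest q_ik.

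Fifth, refit across a range of K and keep the lowest BIC = −2 log L + K(P+1) log N, where P is 90 and N is the number of contigs.

Finally, assess completeness and contamination using single-copy genes, and compare taxonomy with reference genomes. Watch for merged strains and species that rise and fall in proportion.

MaxBin would have been better served by 10–20 deeper libraries, though those could have missed your transient colonizers. Labs differ on how much shallow sampling hurts, so run both binners on a simulated community matching your design and score precision, recall and adjusted Rand index.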